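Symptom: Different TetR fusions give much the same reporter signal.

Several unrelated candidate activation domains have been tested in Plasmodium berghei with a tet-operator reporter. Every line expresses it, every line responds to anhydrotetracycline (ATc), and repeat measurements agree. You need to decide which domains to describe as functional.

Remedy: Make a line expressing TetR without any domain. Match the locus, promoters, reporter and protein level, and use single integrated copies throughout. Bare TetR can switch on the reporter in this parasite, and ATc removes that signal too, so a drug response cannot establish domain function.

Measure untreated parasites at the same stage. Subtract wild-type background from each mean, then divide each fusion's value by the TetR-only value. If that divisor approaches zero, take the difference instead. Describe a domain as functional only when independent experiments show a significant excess over TetR-only.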